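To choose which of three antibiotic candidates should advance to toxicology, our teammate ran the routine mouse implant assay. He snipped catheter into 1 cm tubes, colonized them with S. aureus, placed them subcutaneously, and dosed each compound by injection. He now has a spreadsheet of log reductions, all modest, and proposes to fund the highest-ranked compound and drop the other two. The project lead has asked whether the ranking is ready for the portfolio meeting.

The tubes went under the skin with their walls intact. In that position they carry no flow, and host tissue and immune cells obstruct the lumen, probably keeping some drug out. Bacteria recovered from inside then shrink the apparent effect. Because compounds may differ in how well they cross that obstruction, the ranking could reflect access, and the team could discard its best agent against biofilm. No correction to the spreadsheet can separate the two.

Hold the decision and rerun the assay. Divide the tubing lengthwise before inoculating it, and seat every piece with its open lumen downward on the tissue, checking for flips and overlap. Dose once untreated counts plateau, with vehicle, pretreatment and reference antibiotic groups. Average log10 CFU per animal, and rank compounds by vehicle mean minus treated mean, with confidence intervals and an independent repeat.

How much this will change the numbers is uncertain, so first pilot the reference drug on both intact and divided pieces. The new ranking will concern biofilm exposed to tissue, and any claim about clearing closed devices needs its own test.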